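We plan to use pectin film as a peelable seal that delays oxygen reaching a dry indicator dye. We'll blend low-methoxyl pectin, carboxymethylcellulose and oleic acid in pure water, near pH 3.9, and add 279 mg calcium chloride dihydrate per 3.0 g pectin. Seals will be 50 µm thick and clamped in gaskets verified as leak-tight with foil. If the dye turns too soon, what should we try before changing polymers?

Leakage round the edge would be most people's first suspect, but your foil test accounts for that.

Notice that one addition is doing two jobs, supplying the crosslinker and setting the final acidity. When nobody controls the second job, it can work against the first, because weakly acidic groups lose their charge as the pH falls and then make poor anchors for a metal ion.

In your seal, the anchors are pectin's carboxyl groups. Calcium chloride drives such a blend to about pH 3.5, at which half are neutral. Early color change might therefore reflect the salt, and you could abandon a polymer that would have served.

Try a different counter-ion with the calcium unchanged. Weakly basic propionate or acetate brings the casting pH to 4.4–4.8 and can slow oxygen passage, probably because more anchors become available. Substitute 1.27 g anhydrous calcium propionate per gram of your dihydrate, or 354 mg per batch. Add it gradually as a solution at 75 °C, stir for 30 minutes, cool, and confirm a pH of 4.4–5.0. Expect less than a sixfold gain, and possibly none, as laboratories don't all agree on the effect. To find out, make several seals with each salt, compare their thickness-corrected permeance at your working humidity, and then time the dye behind both kinds.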